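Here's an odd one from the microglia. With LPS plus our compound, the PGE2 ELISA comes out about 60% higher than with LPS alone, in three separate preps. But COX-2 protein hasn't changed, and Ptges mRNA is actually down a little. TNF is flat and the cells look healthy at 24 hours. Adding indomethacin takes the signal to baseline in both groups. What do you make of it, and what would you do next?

The rise is probably real, and my bet is increased arachidonate supply, since PGE2 output can climb without more enzyme. Indomethacin shows COX dependence and argues against the compound itself reading as PGE2. It also suppresses related prostanoids that the ELISA may detect, so the extra signal could be one of those. Not every kit or culture has this problem, so check yours in step 2.

1. Test supply by adding 10 µM arachidonic acid for 15 to 30 minutes to washed cells. If the gap closes, follow up with phospho-cPLA2 and a cPLA2 inhibitor.
2. Run an LC-MS/MS prostanoid panel on both groups, with PGE2 and PGD2 peaks separated. A general rise suggests supply or COX activity, while falling PGD2 suggests shunting. Flat PGE2 with more PGD2 or thromboxane suggests cross-reactivity.
3. If only PGE2 rises, blot mPGES-1, since mRNA can mislead, and test clearance of spiked PGE2 under indomethacin.

Normalise to cell number, and include compound alone and a PGE2 standard spiked with compound.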